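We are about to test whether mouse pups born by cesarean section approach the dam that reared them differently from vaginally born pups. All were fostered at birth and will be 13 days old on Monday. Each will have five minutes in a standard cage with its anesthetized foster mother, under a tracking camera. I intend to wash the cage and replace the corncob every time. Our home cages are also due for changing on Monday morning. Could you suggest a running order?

Postpone Monday's cage change, because you need that bedding. With only fresh corncob underfoot, most pups may freeze despite the dam's scent, leaving both groups stuck at the time limit.

First, bag enough soiled bedding from each home cage for all its pups, sampling the same spot in cages last changed on the same day. Prepare one portion per pup, using 30 cc of soiled bedding and 100 cc of clean corncob.

Spread a portion evenly, position the dam consistently, and start the pup alone at the opposite end. Keep the dam and waiting pups warm. After five minutes, empty, wash and dry the cage, then add that litter's next portion.

Run spare untreated pups from several litters beforehand, as the evidence for this exact ratio is limited. Most should arrive. Reconsider the bedding if they freeze, and add time only if they move but arrive late.

Then fix the procedure and compare latencies, censoring nonarrivals and accounting for litter. Report time beside the dam and immobility separately.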